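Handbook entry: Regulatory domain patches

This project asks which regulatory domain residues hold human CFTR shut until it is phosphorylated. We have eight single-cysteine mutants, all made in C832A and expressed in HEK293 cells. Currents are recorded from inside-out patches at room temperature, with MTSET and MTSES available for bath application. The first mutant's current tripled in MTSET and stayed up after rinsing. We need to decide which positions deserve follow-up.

1. Patch C832A itself first, because its remaining cysteines can react. Expect MTSET to raise its current two- to threefold, with or without PKA. A lasting tripling therefore does not even show that your site was labeled.
2. Leave out MTSES. Just 50 µM inhibits this parent strongly and irreversibly, making normalization unreliable.
3. For every construct, record at least three minutes in 1 mM ATP, since small baselines are noisy.
4. Apply 50 µM MTSET to a plateau, and check whether more adds anything. Wash with ATP present, then add 75 nM PKA for an activated reference.
5. Subtract leak. Report F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after PKA), in which general potentiation roughly cancels.
6. Pursue only sites whose F significantly exceeds the parent's. Ten- to twentyfold is a guide to a real response, though not a cutoff.
7. Confirm with alanine and lysine substitutions, since adducts can disturb neighbors. Also apply MTSET after PKA in fresh patches, where relief of inhibition predicts no excess stimulation.

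Results differ between labs, so measure both reagents' effects on the parent at your rig.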